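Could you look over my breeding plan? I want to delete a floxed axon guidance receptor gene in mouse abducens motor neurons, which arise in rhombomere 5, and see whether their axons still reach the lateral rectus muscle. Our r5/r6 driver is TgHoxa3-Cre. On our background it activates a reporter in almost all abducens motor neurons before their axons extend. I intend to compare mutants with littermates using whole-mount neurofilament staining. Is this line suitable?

Yes, go ahead with it. TgHoxa3-Cre causes difficulty when the cells of interest might come from caudal r6, which it misses. Such cells can escape both labeling and deletion, and testing them calls for MafB-Cre, which spans all of r6. Your neurons arise in r5, inside the recombined territory, and you have seen labeling in the very cells you plan to study.

1. Cross Cre-positive mice carrying one floxed allele to homozygous floxed mates. If the loci are unlinked and autosomal, about a quarter of the embryos will be conditional mutants.

2. Keep Cre-negative embryos and Cre-positive heterozygotes as littermate controls.

3. Confirm loss of the receptor in abducens neurons, since a floxed gene may recombine less readily than a reporter.

4. Score nerve trajectory and muscle contact in stage-matched embryos, blind to genotype.

5. Count the motor neurons in sections, so that you can distinguish cell loss from misrouting.

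Adding another driver to reach caudal r6 would not improve deletion in these neurons.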